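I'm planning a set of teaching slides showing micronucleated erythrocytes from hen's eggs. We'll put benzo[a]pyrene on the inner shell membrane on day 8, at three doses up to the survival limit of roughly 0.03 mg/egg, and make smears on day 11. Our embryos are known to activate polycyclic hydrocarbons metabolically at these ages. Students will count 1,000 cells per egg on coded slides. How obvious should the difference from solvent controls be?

Best answer: Most people would ask whether an egg can convert benzo[a]pyrene to its reactive form, but you already know that yours can.

I'd look at why your dose series stops where it does. It ends where the embryos start dying, and nothing guarantees that a survivable dose is large enough to produce the damage you want to display. When it isn't, the low doses show nothing and the higher ones leave nothing to sample.

That is the position with benzo[a]pyrene on day 8. Expect treated smears to look much like the controls. Your students could count perfectly and still conclude that a well-known genotoxin is inactive.

A day-8 negative with strong toxicity below 1 mg/egg may be false, and calls for a single application on day 9. Since this compound's behaviour is known, you can go straight there. Embryos then tolerate about ten times as much of it, and the response is clearly positive. Why one day matters so much hasn't been established.

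Find the dose range again, going above 0.3 mg/egg if it stays dissolved, and take the highest dose leaving at least 40% viable. Keeping your present doses would throw away the benefit. Don't spread treatment over days 8, 9 and 10 either, since that hasn't been shown to improve detection. Run at least three doses with solvent and positive controls, setting up to 18 eggs at toxic doses so that six remain to score. Dose once on day 9, and make your smears on day 11 as planned.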